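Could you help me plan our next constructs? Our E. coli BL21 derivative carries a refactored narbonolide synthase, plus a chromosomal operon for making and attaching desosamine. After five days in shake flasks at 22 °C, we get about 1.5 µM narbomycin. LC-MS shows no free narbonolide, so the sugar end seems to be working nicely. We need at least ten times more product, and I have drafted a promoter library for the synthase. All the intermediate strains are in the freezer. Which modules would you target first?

Chromatograms like yours can arise when adding the sugar genes collapses polyketide output and the remaining trickle is fully glycosylated. Missing narbonolide therefore does not show that sugar metabolism is adequate. Hold the library for now.

First, revive the matched strain lacking the sugar operon and grow it beside your producer in biological triplicate. Calibrate both compounds separately and check their recovery. In molar units, calculate R = (narbomycin + residual narbonolide)/(narbonolide in the control).

If R is far below one, inactivate rmlC, wecDE and vioAB wherever present. They drain TDP-4-keto-6-deoxy-D-glucose, the desosamine precursor. Keep rmlA and rmlB, which supply it. This could bring roughly your tenfold gain, so run extra tenfold and hundredfold sample dilutions.

Next, try a plasmid copy of the sugar operon in that host. Then tune an editing thioesterase and restore native docking domains, expecting less than twofold from each. If R is near one, begin with the synthase instead.

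The evidence is narrow and the mechanism unresolved, so judge each change by narbomycin titre against its parent.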